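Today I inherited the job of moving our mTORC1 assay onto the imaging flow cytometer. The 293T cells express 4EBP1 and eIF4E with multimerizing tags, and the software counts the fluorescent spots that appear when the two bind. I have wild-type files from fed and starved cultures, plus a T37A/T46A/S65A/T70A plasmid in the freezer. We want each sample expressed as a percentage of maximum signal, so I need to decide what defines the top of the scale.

Fed cells carrying that mutant would set my ceiling too low. It still gains spots when mTORC1 is inhibited, probably through additional phosphorylation sites, which also disqualifies it as a counter-screen. I'll order 4EBP1 with every serine and threonine changed to alanine. Replacing RAIP (residues 13–16) with alanines is my less characterized fallback.

Results vary between labs, so I'll run both mutants and wild type with vehicle or 50 nM Torin1 for about 12 hours, gating on matched fluorescence. My reference must score equally high under both treatments.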